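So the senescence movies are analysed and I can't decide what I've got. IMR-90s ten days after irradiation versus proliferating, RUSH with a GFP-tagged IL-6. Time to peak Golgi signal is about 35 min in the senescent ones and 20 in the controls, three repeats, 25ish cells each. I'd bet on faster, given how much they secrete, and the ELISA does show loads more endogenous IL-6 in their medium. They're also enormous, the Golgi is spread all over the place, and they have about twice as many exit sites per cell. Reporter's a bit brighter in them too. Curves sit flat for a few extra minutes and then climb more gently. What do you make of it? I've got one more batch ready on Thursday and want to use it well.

It looks as though the reporter really does reach the Golgi more slowly, but you can't yet say ER export is slower. That fits your ELISA, because senescent cells make far more IL-6 and can secrete more even if each molecule takes longer. Twice the exit sites in an enormous cell may also be no increase in density.

My leading explanation is cargo load, with more reporter competing with abundant endogenous cargo. Longer journeys to a dispersed Golgi could add to the lag, and a mask that misses Golgi fragments could distort the curve. RUSH timing also includes biotin uptake and unhooking, which might be slower in senescent cells and would mimic slow export. Time to peak also depends on how quickly cargo leaves the Golgi.

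Before Thursday, reanalyse the movies for lag and ER signal loss, normalised to starting whole-cell fluorescence. Plot both against brightness and cell area. If the difference vanishes in matched cells, load or size probably explains it.

On Thursday, repeat the comparison with a Golgi marker, z-stacks every minute or so for an hour, identical biotin addition and enough dim senescent cells to match the controls. Give an extra dish of each five times your usual biotin. If the gap shrinks, suspect release, though an unchanged gap won't fully exclude it. Add serum-starved or contact-inhibited cells if you can prepare them in time, to separate senescence from arrest, preferably the latter since starvation can itself delay RUSH reporters. Slower ER emptying at matched expression and both biotin doses would support slower export of this reporter, whereas normal emptying with late Golgi arrival would point to transit. A general export claim would later need a different release system and an endogenous cargo. If cells are scarce, prioritise the marker and expression matching.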